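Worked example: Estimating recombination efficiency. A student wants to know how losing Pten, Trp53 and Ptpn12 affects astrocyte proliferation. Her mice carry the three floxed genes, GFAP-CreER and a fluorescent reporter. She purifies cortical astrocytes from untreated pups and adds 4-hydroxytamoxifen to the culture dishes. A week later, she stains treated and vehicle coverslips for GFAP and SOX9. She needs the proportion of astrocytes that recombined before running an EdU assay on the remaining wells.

The appropriate marker panel depends on which cells encounter the inducer. When tamoxifen is given to a whole mouse, a GFAP-CreER driver may also act in rare skin endothelial cells. With this gene combination, those cells can give rise to angiosarcomas, so mapping in animals calls for CD31 staining and a deliberate search of vessels.

Here, induction takes place in a dish of purified cortical cells. No skin endothelium is exposed, and no induced animal is left to age. The ordinary astrocyte panel answers the question.

The student should choose fields without viewing the reporter, identify astrocytes by GFAP and SOX9, and then score each for fluorescence. Efficiency is the number of reporter-positive astrocytes divided by the number of astrocytes counted. The same count on vehicle coverslips measures background recombination. Independently prepared cultures serve as the replicates.

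Because a reporter may recombine more readily than other floxed loci, she should confirm loss of each target by PCR or immunoblotting. She can then compare EdU incorporation between treated and control wells as planned.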